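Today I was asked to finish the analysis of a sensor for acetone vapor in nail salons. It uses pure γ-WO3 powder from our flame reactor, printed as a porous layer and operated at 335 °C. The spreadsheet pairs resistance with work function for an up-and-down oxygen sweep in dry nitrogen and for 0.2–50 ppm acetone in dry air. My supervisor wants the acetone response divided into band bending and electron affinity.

That division needs a trustworthy reference slope, and I may not have one. With this powder, oxygen can produce a non-monotonic relation between R and φ, conceivably because it adsorbs as molecules and shifts the dipoles. Support for that is slim, so our own sweep must decide.

After checking the probe on SnO2, I'll look at whether R and φ each increase with oxygen, return on the descent, and give a straight ln R versus φ plot. Any failure means I leave the sweep unfitted. Picking its tidiest stretch would just let my selection set the answer.

Acetone gets its own regression, ln(R/R_air) = Δφ/(mkT), with kT near 52 meV. If only that series is straight, its m becomes my main evidence about transduction, with roughly one pointing toward depletion control.

I can't recycle that m as the reference, since it would absorb any proportional dipole term. Simply assuming one could invent tens of meV per resistance decade. Lacking an independent slope, I'll deliver Δχ = Δφ − m_ref·kT·ln(R/R_air) across plausible m_ref values, assuming an unchanged bulk.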